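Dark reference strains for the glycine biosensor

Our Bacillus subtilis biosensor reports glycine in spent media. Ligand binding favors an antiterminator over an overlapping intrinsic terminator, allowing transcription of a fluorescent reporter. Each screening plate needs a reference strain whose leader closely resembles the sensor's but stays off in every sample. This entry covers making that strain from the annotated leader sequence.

1. Mark the terminator pairs whose 5′ bases also belong to the antiterminator. Exchanging partners within these pairs disrupts the antiterminator while leaving the hairpin complementary.

2. Make cumulative exchanges, one pair at a time, from each end of the marked region. Exchanging everything at once can yield a bright strain, because even four loop-end exchanges may spoil termination without altering GC content or the U-tract.

3. Clone each version, and the parent, without the aptamer or upstream antiterminator strand. This is the essential check, since predicted stability cannot certify a terminator.

4. Calculate leak as (F − B)/(C − B). F is the shortened construct's fluorescence, B comes from reporter-free cells, and C comes from a matched terminator-free reporter. Reject versions whose leak exceeds the parent's by a margin that matters against replicate noise and sensor range.

5. Grow the remaining full-length strains with and without added glycine. Bank the least altered one that stays dark, confirming that the opposite series behaves similarly. Two or three exchanges may suffice, but that guidance comes from one terminator in E. coli, so let step 4 decide.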